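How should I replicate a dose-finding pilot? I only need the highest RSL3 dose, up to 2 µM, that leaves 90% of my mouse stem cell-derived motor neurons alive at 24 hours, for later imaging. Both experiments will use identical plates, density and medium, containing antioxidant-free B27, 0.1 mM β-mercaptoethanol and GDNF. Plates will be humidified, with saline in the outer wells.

Best answer: Edge evaporation is the usual worry, but your humidity and saline border cover that.

More interesting is the additive held constant in great excess over the drug, since minor chemistry adds up at such ratios. Concentrated phosphate buffer, harmless alone, can likewise change how bacteria respond to organic acids. β-Mercaptoethanol can mask RSL3-induced ferroptosis, probably by scavenging radicals. Reports conflict, so anyone claiming intrinsic resistance should check with and without it.

To mislead you, though, the result would have to be applied outside that medium. You want a tolerated dose under identical conditions, so any protection belongs in your answer.

Keep the recipe. Run twofold dilutions in triplicate wells across three differentiations, normalise to blank-corrected vehicle wells, and take the highest dose that consistently leaves 90% alive in this medium.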